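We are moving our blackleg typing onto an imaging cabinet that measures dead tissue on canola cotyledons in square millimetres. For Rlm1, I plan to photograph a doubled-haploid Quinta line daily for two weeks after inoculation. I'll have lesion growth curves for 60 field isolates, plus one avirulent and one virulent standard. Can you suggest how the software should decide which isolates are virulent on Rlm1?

The doubled-haploid Quinta line is what catches my eye. Rlm1 responds weakly in such a line, and avirulent isolates that rate about 3–4 with the gene in Topas sometimes rate 7 or more on the visual 0–9 scale. Those lesions really are large, so a camera cannot correct the call.

A threshold set between your two standards won't do it, because the weakening varies by isolate. Don't rely on the curves either. Some avirulent isolates exceed 6 on weak lines by day 10, and cultivars such as Jet Neuf slow even virulent isolates.

Have the software mark large Quinta lesions as undetermined. Check a homozygous Topas-Rlm1 stock with several known avirulent isolates and a virulent one. Then run the marked isolates together on Quinta, Topas-Rlm1 and the susceptible parent Topas DH16516, adding visual scores at day 14.

If the parent fails to exceed 8, repeat with fresh inoculum. Otherwise, let Topas-Rlm1 decide: record resistance as avirulence, intermediate scores as unresolved, and full disease as virulence.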